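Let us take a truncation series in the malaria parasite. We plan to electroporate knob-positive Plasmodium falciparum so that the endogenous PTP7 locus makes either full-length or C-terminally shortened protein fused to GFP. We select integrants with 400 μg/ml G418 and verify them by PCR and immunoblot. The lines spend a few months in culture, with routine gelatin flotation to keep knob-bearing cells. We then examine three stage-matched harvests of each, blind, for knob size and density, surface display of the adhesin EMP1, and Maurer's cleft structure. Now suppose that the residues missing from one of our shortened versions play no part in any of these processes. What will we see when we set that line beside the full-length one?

We should see essentially the same thing in both lines: knobs of similar size and density, comparable EMP1 at the surface, and Maurer's clefts of normal form. Any differences should be about as large as those between harvests of one line.

The shortened protein retains everything needed for these processes. Both versions are expressed from the native locus, carry the same GFP and have been through the same drug selection, so any effect of tagging or handling is shared.

We might wonder about the months in culture, because P. falciparum can shed chromosome ends, and losing the end of chromosome 2 that carries KAHRP abolishes knobs. To mislead us, such a variant would have to take over much of one line. Knobless cells sediment in gelatin, however, so our routine flotation keeps removing them. A deletion that affected clefts while sparing knobs could pass that selection, but its takeover is an occasional accident and not the expected outcome. We therefore expect this truncation to look like the full-length control on all three measures.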